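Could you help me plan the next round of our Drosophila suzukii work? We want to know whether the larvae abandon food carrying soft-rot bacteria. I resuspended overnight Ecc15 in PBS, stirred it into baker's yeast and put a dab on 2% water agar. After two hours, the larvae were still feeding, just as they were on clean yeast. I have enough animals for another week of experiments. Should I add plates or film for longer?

Adding plates or hours is the usual response, but both may just repeat a test with no repellent in it. Overnight Ecc15 apparently must resume metabolism to drive larvae away, and yeast paste over water agar is insufficient.

Spot the same mixture on LB agar and water agar, wait 30 minutes at room temperature, then add larvae and count departures in darkness for at least 2.5 hours. Include clean yeast on LB. Because the evidence comes from D. melanogaster, run that species as your positive control before calling D. suzukii indifferent.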